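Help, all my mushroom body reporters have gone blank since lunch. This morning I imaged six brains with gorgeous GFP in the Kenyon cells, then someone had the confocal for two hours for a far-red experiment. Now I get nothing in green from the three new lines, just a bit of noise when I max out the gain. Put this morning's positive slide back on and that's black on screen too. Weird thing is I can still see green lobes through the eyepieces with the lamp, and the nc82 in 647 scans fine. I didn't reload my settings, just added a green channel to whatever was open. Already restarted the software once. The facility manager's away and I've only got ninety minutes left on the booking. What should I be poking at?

Your green channel has probably inherited the far-red settings, which can survive a restart. The eyepieces show the GFP is fine, and nc82 shows the scanner works.

Open one of this morning's files, hit Reuse or Apply Settings, and scan the positive slide. If it's still black, check these in order:

- The 488 laser may be off or in standby. Enable it at this morning's power, allowing an argon laser 10 to 15 minutes to warm up.
- The main dichroic must include 488.
- The detector should collect about 500 to 550 nm, with the pinhole at 1 Airy unit. Turn the gain back down first.

If no blue light appears on the slide while scanning, check the laser's key and ask the previous user what they switched off. Failing that, take widefield images and keep the slides cold and dark.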